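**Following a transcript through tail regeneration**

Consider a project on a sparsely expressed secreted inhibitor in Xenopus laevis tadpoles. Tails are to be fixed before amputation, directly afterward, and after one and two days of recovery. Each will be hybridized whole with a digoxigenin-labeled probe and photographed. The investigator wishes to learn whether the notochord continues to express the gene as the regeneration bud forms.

It is tempting to optimize on fresh stumps and apply those conditions throughout. However, a protocol that stains the freshly cut notochord can leave it faint a day later and blank in intact tadpoles. Poor detection can then be mistaken for downregulation. The evidence is qualitative and comes from two weakly expressed genes, xRas-dva1 and xRas-dva2. Probably the cut admits reagents until epithelium reseals it, although a true decline or trapping of reagent at the cut is also possible.

The essential step is to compare tails of the same age with the notochord closed and open.

1. Fix a batch of one-day tails.
2. After fixation, remove the healed tip from half.
3. Process both groups by the ordinary protocol, each with antisense and sense probes.
4. Include tails fixed directly after amputation to confirm that the run worked.
5. Cut some intact tadpoles after fixation too, because conditions adequate for healed tails might still fail in them.

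If conditions need changing, set them on healed tails. One combination that detects the two Ras-dva transcripts at one and two days is 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and 24 hours of development in BM Purple with levamisole. It is not established which of these steps are required. A conventional starting point for the enzyme is 10 µg/mL at room temperature. Sense controls must receive the same extended treatment.

Read the sense controls first, and treat any signal they share as background. When both one-day groups stain specifically, keep the ordinary protocol. When both are faint, try longer development first, and allow for low expression or a real decline. When only the recut notochords stain specifically, access is limiting, so open the samples after fixation or permeabilize them more, and read the time course from those preparations.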